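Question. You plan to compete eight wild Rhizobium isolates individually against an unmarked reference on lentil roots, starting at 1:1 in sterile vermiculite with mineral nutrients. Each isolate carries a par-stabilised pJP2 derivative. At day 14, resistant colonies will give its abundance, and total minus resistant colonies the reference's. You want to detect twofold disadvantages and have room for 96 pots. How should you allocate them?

Model answer. Replication helps only if the count means what we think, and here identity depends on a removable element surviving many divisions. Cells that shed a load can accumulate in every replicate alike. In yeast editing with plasmids bearing a repeated promoter, for example, large colonies tend to be unedited, probably because they have deleted the costly machinery.

A rhizobium that sheds its plasmid is subtracted from its own side and added to the reference. With retention r, equal competitors give an index of r/(2−r). Two-thirds retention would therefore create the entire twofold disadvantage sought, and extra pots would only make the error more convincing.

Some wild isolates readily lose these plasmids despite their RK2 par genes, so reserve pots to measure retention in every strain. A reasonable split is eight mixed pots and four single-strain pots per isolate, all harvested on day 14. Plate the single-strain samples without antibiotic and patch at least 100 colonies onto it. Retention near 100% needs no correction. Otherwise, identify sensitive colonies from the mixtures by strain-specific PCR, and restore them to the right strain before testing for a disadvantage.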